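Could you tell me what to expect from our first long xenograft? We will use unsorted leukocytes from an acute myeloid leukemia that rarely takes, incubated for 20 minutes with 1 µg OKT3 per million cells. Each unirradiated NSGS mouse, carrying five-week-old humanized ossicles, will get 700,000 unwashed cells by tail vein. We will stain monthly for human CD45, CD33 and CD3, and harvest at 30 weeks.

A weak graft protected only by an antibody coating does resemble a known trap. Coated T cells probably need the host to clear them, and when deposited directly in an ossicle or bone they can persist and cause graft-versus-host disease before leukemia establishes.

Yours go into the bloodstream, however, which is the setting where this pretreatment generally works. Expect T cells to stay controlled. Experience isn't uniform across labs, so confirm that your planned CD3 readings remain below 1%.

Go ahead unchanged. Intravenous cells reach established ossicles about as well as locally injected ones, even without irradiation. Some samples fail by either route, but a weak graft may be confined mostly to the ossicles, so judge yours by those at harvest.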